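Anyone buying an inhibitor's "inactive analogue" would expect it to do very little. Yet PIR3.5, sold as the control for the kinase inhibitor IPA-3, is the deadlier of the two in certain leukaemia lines, for reasons still unknown. Calling something a control does not make it inert, as users of our growth service should bear in mind.

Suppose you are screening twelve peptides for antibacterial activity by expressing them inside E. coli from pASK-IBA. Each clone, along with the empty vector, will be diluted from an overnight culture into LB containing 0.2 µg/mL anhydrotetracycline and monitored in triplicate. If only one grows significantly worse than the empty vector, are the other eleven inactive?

Every verdict here rests on one treated reference. If that reference does harm itself, only the strongest candidates will stand out. The peptides take the inhibitor's place and the empty vector takes the analogue's: induced at inoculation, it can impair growth, even though anhydrotetracycline at this dose does not trouble plasmid-free cells. The mechanism has not been identified. Some of your eleven could be false negatives.

A lethal analogue has to be replaced, whereas your control may need only a later start. We recommend growing all clones to OD600 0.5, then splitting them into 0.2 µg/mL inducer and solvent. Support for that density is limited to one strain, so make sure your empty vector grows equally in both. Score a peptide as inhibitory when induction costs it significantly more doublings over two hours than it costs the empty vector.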